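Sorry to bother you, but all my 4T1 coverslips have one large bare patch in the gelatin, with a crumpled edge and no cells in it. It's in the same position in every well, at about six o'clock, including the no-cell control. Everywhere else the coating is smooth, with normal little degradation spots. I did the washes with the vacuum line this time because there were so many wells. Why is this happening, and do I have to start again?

You almost certainly caught the gelatin with the vacuum line, and you probably don't need to start again. The tip tends to land in the same place in every well, where contact or strong suction peels the film back and leaves a crumpled edge. The patch in your no-cell control shows that the 4T1 cells didn't cause it, and the normal spots elsewhere suggest that the assay worked.

Image the intact area, staying a field or two clear of the torn edge and any folded gelatin. Apply the same exclusion rule to every coverslip and record it in your notes. Check that no part of the patch gets into the analysis, because thresholding would count it as a huge area of degradation. You would only need to repeat if there is too little intact coating to collect your usual number of fields and cells.

Next time, remove the washes with a hand pipette, or fit a 200 µl tip over the aspirator and turn the suction down. Tilt the plate and draw from the wall of the well, clear of the coverslip, then add fresh liquid gently down the side. Work through a few wells at a time so that the gelatin doesn't dry. A quick look at one coverslip under fluorescence before seeding will confirm that the film has survived.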